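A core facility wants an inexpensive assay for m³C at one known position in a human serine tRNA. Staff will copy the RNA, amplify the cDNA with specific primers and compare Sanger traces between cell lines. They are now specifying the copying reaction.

Only cDNAs that cross m³C can amplify, and only miscopied ones change the trace. Useful product thus equals modified templates copied × bypass probability × miscopying probability after bypass. These probabilities are specific to the modification, so general fidelity and m¹A performance cannot justify choosing an HIV enzyme. The M-MuLV derivative ProtoScript II does well on both counts. Run it at 42 °C in its standard buffer with 1 mM dNTPs, and take the non-C share of peak signal as a relative measure. Its advantage may vary with context, so check a synthetic version of your site.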